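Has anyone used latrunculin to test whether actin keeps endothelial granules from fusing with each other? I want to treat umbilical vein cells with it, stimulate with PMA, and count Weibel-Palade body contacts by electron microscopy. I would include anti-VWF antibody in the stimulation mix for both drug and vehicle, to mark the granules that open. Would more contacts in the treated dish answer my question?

Not with that mix. In PMA-stimulated HUVECs, another actin drug, cytochalasin E, increases contacts about fivefold when anti-VWF antibody is present, yet gives no increase without it. Antibody alone has only a small effect, so having it in your vehicle dish would not expose the problem. Whether latrunculin behaves this way is an open question, but design for the possibility.

Stimulate both groups without antibody, fix, label external VWF with antibody and 10 nm gold, and score serial sections blind. Credit latrunculin only with a rise that appears under those conditions, and then confirm merging by live imaging.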